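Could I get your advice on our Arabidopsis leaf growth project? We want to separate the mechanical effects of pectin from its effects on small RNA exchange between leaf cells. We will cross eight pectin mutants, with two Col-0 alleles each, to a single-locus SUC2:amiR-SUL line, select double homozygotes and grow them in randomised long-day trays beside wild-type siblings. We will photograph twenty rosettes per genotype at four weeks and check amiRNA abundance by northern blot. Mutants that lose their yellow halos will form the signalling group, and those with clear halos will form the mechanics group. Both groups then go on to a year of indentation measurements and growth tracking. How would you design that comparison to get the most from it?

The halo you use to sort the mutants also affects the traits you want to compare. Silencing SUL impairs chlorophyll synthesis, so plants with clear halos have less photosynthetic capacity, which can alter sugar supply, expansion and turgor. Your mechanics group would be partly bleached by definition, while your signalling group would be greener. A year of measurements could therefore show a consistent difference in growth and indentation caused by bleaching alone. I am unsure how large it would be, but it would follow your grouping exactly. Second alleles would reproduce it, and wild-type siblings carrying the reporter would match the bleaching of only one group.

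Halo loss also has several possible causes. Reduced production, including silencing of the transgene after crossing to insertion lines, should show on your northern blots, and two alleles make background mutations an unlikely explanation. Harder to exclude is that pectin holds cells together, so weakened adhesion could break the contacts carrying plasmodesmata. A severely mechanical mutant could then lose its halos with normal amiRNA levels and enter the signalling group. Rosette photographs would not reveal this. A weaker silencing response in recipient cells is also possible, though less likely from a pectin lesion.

The opposite result needs the same scrutiny. Could a mutant keep its halos while exchange elsewhere in the leaf is impaired? SUC2 is active in companion cells, so the RNA can travel in the phloem and unload along young veins. A halo need not depend much on secondary plasmodesmata, which are inserted through existing walls and could plausibly be sensitive to altered pectin. I cannot tell whether any of your mutants has such a defect, but it could land unnoticed in the mechanics group.

Before grouping, I would also cross the mutants to a line expressing amiR-SUL from the epidermal ATML1 promoter. The epidermis has little chlorophyll and is a separate lineage from the mesophyll, so bleaching requires passage through secondary channels. Greener blades at comparable amiRNA levels would suggest impaired exchange, whatever the halos show. Check those lines for cell separation and treat any with broken contacts as mixed cases. Then do the indentation and growth tracking on reporter-free siblings.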